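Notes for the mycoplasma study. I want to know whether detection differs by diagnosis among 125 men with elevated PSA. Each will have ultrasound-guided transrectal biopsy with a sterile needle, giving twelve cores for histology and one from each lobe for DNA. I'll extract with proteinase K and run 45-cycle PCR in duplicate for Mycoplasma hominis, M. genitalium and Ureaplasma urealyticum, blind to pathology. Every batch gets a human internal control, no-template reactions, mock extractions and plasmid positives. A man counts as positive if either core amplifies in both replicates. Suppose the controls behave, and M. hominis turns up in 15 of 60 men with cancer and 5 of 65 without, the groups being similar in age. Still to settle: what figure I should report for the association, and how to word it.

An M. hominis cell reaching the PCR tube could have been living in the prostate, or it could have been picked up as the needle crossed the rectal wall. A sterile needle does not prevent this, and mock extractions cannot detect it. The organism need not survive antibiotics or transfer, because its DNA will still amplify.

For carryover to create the association, however, it would have to be roughly three times as common in men with cancer. All the men undergo the same procedure with the same number of cores before their diagnosis is known, and the groups are similar in age. An organism on the rectal wall therefore has much the same chance of being collected in either group, and such background would tend to weaken the association. Different rectal carriage is possible, but nothing here suggests it. Carryover limits claims about where the organism lived, while leaving the comparison of detection intact.

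Detection is 25.0% with cancer and 7.7% without. The odds ratio is (15 × 60)/(45 × 5), or 4.0, and the prevalence ratio is 3.25, so the result should not be described as “four times as likely”.

Suitable wording is: “Among men biopsied for elevated PSA, M. hominis DNA was detected in transrectal prostate biopsies more often in those with cancer than in those without (15/60, 25.0%, versus 5/65, 7.7%; odds ratio 4.0, approximate 95% confidence interval 1.4 to 11.8).” The other two species should be reported alongside, without claiming active prostate infection or causation.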